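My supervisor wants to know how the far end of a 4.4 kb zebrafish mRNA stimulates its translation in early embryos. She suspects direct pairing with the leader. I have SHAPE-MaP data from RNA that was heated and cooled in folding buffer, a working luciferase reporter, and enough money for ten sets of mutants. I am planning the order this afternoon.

It is tempting to spend everything on unreactive helices. Yet a contact used briefly during initiation need not be common in folding buffer. Its strands might be reactive or paired nearby, and the restrained calculation would steer away from it. I cannot count on deeper sampling or a slightly different slope and intercept to undo that.

I will generate two ensembles of the complete mRNA, one using SHAPE and one using sequence thermodynamics only, with no span restriction. Four sets go to helices they share and three to each ensemble's exclusive helices, chosen by pairing probability within the category. This split is a judgment call. Above all, I will not screen the thermodynamics-only picks against reactivity or local alternatives, because that would reimpose the filter I just removed. The SHAPE-only picks matter too, since probing can reveal helices that the energy rules miss.

Each set contains two single-strand mutants and the compensatory double. If the singles gave 0.4 and 0.5 of wild-type output, independence would predict 0.2, and I would want clearly more than 0.5 from the double.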